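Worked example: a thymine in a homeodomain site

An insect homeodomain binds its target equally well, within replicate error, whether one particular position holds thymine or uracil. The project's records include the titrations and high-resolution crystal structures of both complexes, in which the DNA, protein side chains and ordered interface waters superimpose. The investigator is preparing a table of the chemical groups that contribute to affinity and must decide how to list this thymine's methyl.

Comparing thymine with uracil isolates a methyl's contribution provided that the rest of the complex stays the same. When nothing is known about the two bound states, that condition is an assumption. The protein might distort the uracil DNA and regain elsewhere what it lost, and one would then test for rescue of a cytosine substitution by methylation and compare DNase I patterns before and after binding.

In this example, both bound states have been examined directly. The DNA follows the same path, no side chain has found a new partner, and the interface waters remain in place. The rearrangement that could disguise a contribution is absent, and footprinting would give a coarser view than the structures already provide.

The conventional analysis thus applies. Calculate ΔΔG = RT ln[Kd(U)/Kd(T)], using 0.59 kcal/mol for RT at 25 °C, and obtain a confidence interval from the replicate log Kd values. List the methyl as making no measurable contribution to affinity, quote the interval as the limit of detection, and cite the matching structures in support.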